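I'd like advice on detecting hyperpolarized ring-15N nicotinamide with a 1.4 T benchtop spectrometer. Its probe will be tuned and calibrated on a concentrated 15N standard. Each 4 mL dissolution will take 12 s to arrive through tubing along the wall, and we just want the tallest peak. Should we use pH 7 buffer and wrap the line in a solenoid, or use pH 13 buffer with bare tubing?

A mistuned probe is the usual worry, but your standard covers that.

The weak point is sending an unsubstituted ring nitrogen through low field. Such atoms can shed polarization rapidly, possibly by exchanging protons with the solvent, and a modest guiding field need not prevent it. Your neutral sample could arrive with about 1% remaining, making the benchtop look hopelessly insensitive.

I'd choose pH 13. This compound survives transfer in ordinary water at pH 12–13 without magnet or protective additive, its lifetime lengthening far beyond its pKa. D2O is no rescue at neutrality and can worsen T1 and polarization in base. Reports from other labs are mixed, so run both options once at equal delay. For the alkaline run, use 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, verify pH 12–13 on arrival, and detect it as it is.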